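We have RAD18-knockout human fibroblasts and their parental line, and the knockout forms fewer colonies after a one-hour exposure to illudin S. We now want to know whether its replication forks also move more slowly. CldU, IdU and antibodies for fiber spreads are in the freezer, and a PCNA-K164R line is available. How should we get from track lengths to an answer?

Illudin S must be reduced inside the cell before it alkylates DNA, so washout need not mark the end of lesion formation.

A track's length is average fork speed multiplied by pulse duration. With equal pulses, the IdU/CldU ratio therefore estimates speed during the second pulse relative to the first. A tolerance mutant falls behind only when its forks meet lesions. If few have formed yet, both genotypes give ratios near one, even when the defect is real. The second pulse must therefore wait for the effect to develop.

Give 25 µM CldU for 30 minutes, wash, and treat with 50 ng/ml illudin S for one hour. Wash again and **leave the cells in plain medium for three hours**, then give 250 µM IdU for 30 minutes.

Forks start and finish during the four unlabeled hours, so measure the colors separately and take the ratio of their medians. Vehicle ratios should stay near one, and PCNA-K164R confirms drug activity.

Slow adduct formation is an inference, and the best interval is unsettled. Try zero, one and three hours, keeping the shortest that clearly separates PCNA-K164R from wild type.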